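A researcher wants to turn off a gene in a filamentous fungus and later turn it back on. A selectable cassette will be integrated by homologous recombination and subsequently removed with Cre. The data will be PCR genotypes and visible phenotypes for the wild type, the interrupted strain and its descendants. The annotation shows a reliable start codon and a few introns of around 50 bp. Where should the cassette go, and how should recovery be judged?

A hasty design would use an intron, then misread weak colonies as failed excisions. The better position follows from how each allele arises.

Integration gives native DNA plus the cassette. Recombination between directly repeated loxP sites then leaves one behind, so:

Excised length = wild-type length + scar, where scar = 34 bp + cloning sequence outside the two sites.

The full cassette can silence the gene from an intron or by separating promoter from coding sequence. The off state therefore cannot decide between these positions. The on state can, because it depends on tolerance of the scar.

Adding 34 bp lengthens a 50 bp intron by about two thirds, and loxP's 13 bp inverted repeats can form a hairpin beside the splice signals. Function can suffer substantially even with donor, branch point and acceptor intact, although faulty splicing remains an untested explanation. A scar just before the start codon need not be spliced out and can be nearly harmless. The procedure follows.

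1. Join the homology arms about 7 bp upstream of the start codon, deleting nothing, so its neighbouring bases stay native.
2. Place directly repeated loxP sites around a thymidine kinase and antibiotic resistance fusion. Write out the excised allele, trim cloning remnants and orient the scar to add no start codon.
3. Purify a correctly targeted transformant and confirm that the phenotype is lost.
4. Treat protoplasts with Cre protein and select on fluorodeoxyuridine, trying about 60 µg/L first. Include a control without Cre.
5. Genotype with two flanking primers and one cassette primer. The extra scar length distinguishes excisants from leftover wild type, while excised and cassette bands together suggest mixed nuclei.
6. Grow several excisants, the disrupted parent and wild type from equal inocula. Set the scoring day and threshold from onset and intensity.

The evidence is narrow and results differ between labs, so use step 6 to check your own gene. Long introns may tolerate loxP, and some genes may be sensitive upstream.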